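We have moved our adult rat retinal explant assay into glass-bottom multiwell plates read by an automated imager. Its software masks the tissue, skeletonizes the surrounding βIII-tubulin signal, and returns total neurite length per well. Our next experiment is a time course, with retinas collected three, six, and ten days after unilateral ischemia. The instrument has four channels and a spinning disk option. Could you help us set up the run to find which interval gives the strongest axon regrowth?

Use one of the spare channels for GFAP, and change the main output to GFAP-negative axon crossings. The software will skeletonize any tubulin-positive structure, including some of the Müller cells and astrocytes that emigrate more abundantly after ischemia. Total length can thus be inflated just as stained area can, and your apparent best interval could simply be the one with the most glia.

Set up the run as follows.

1. Plate uniform pieces, enough to leave five to eight attached per retina, and hold the culture duration constant. Include the opposite eye at every interval.
2. Acquire tubulin, GFAP, and nuclear channels, tiling enough fields to surround each explant completely.
3. Expand the tissue mask by 200 µm and have the software flag tubulin-positive objects that intersect its outline.
4. Accept only fine, continuous fibers that are themselves negative for GFAP. A filter based on width or nearby nuclei will not suffice, because elongated glial processes can stretch from the tissue with no nucleus in view.
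5. Send intersections carrying both signals to spinning disk stacks, and have someone unaware of eye and interval review them. Do not let the software discard them automatically, since axons commonly use glial processes as tracks.
6. Export two separate glial measures: the number of double-positive cells, and the ratio of external GFAP area to explant area.
7. Calculate mean crossings per retina, subtract the opposite eye's mean, and compare these differences across intervals.

If you also want to keep total length, classify the traces as axon, glia, or unresolved. Check whether the axonal trend survives adding and removing the unresolved traces, and whether it follows the counts.

The fraction of tubulin signal that comes from glia is not well established, so estimate it on your first plate. Whichever interval wins, the conclusion applies to growth in culture.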